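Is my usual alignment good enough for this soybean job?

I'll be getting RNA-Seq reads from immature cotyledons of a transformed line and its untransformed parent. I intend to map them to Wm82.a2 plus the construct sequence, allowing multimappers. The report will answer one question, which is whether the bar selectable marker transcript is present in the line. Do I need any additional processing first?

No, your usual workflow is right. Extra work is needed when data like these become a differential expression list, because ribosomal DNA segments annotated as genes can swell the hits in one direction and must be identified by sequence and tallied separately. You are asking only whether one non-rRNA transcript is there, and those segments have no bearing on that. Align as planned, view the reads over bar, and use the parent as your negative control. Call the transcript present if the line has convincing coverage that the parent lacks.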